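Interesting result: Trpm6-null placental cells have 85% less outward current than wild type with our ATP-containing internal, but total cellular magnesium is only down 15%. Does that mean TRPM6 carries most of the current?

Not necessarily. It shows that most of the current depends on TRPM6 under those conditions. My best bet is that the null has both less current to begin with and stronger inhibition by your internal, assuming it also contains magnesium. Native TRPM6 only roughly doubles the MgATP needed for half block, so wild-type current is probably inhibited too, and that shift alone is unlikely to explain an 85% loss.

The modest magnesium drop fits this. Outward current is mostly monovalent cations leaving at unphysiological voltages, whereas total magnesium is largely bound and also maintained by other transporters.

I would separate the possibilities in this order:

1. Record both genotypes with an internal lacking magnesium and ATP, containing 10 mM EDTA. Compare plateau current density at +80 mV, interleaved with your usual internal. Expect both to grow, with the gap narrowing as far as TRPM6 acts by relieving inhibition. To isolate the MgATP effect, titrate it at matched free magnesium.
2. If a gap persists, it may simply reflect lost TRPM6/7 heteromers, but check TRPM7 expression, ideally at the surface, and differentiation markers, since the knockout could change either channel abundance or cell type.
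3. Apply 200 µM 2-APB, which inhibits TRPM7 homomers but tends to spare or enhance TRPM6-containing channels. Differing responses would support TRPM6 being part of the channel.

For stronger evidence, remove TRPM7. Losing essentially all the current would argue against independent TRPM6 channels. Re-expressing wild-type TRPM6 in the null would confirm specificity.

For now, I would write that TRPM6 is required for most of the current with this internal, and state its MgATP and free magnesium concentrations.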